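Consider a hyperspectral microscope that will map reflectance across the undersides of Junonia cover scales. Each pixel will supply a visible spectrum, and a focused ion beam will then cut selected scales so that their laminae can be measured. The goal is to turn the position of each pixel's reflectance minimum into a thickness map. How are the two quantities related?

Reflections from the two faces first cancel at λ = 2nd cos θ, for index n, thickness d and internal angle θ. Near normal incidence, with n = 1.56, Δd ≈ Δλ/3.12. Junonia features can lie roughly 60 nm redder than sections predict, which adds about 20 nm to fitted thickness. The equation cannot say whether the optics or the inputs are responsible. Findings differ among labs, so compare your pixels with your cuts across several hues. Try a locally fitted offset only for a consistent shift, retain it only if it helps on withheld patches, and report both thicknesses where they disagree.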